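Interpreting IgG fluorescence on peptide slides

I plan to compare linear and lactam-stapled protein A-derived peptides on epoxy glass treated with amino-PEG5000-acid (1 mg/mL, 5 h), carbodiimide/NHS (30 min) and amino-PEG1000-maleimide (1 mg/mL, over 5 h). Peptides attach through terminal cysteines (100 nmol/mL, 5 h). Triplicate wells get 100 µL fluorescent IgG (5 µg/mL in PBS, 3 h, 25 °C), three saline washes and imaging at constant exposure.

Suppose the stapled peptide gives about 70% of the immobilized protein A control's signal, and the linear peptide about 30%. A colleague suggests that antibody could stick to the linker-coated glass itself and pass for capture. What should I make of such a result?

Fluorescent capture assays grew up on protein-binding plastics and membranes, where they rely on a blocker to cover unused surface. You have no blocking step, so the question is whether your coating does that job. Bare epoxy glass would bind IgG, but hydrated PEG resists protein adsorption, and the long amine and thiol incubations should consume many accessible reactive groups. Leftover NHS esters largely hydrolyse, and intact IgG offers few free thiols to remaining maleimides. Grafting at 1 mg/mL may leave gaps, so some background is plausible.

To explain your result, however, that background would have to be much higher in the stapled wells, although both peptides sit on the same coating. A shared background can be no greater than roughly the linear signal. Even if it were the whole 30%, the stapled peptide would retain 40 points of signal, or about 57% of the corrected protein A value.

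I would read this as real IgG capture by the stapled peptide, exceeding that of the linear one and consistent with the lactam stabilising the binding helix. A cysteine-capped, linker-only well would show how much of the linear signal is capture. The percentages describe capture by these surfaces at this IgG concentration, so they are not affinity ratios.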